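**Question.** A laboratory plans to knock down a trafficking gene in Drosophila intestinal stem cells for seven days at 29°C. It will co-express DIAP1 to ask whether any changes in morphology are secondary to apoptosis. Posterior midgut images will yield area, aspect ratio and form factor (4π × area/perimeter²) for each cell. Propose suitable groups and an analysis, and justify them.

**Model answer.** The conclusion will rest on a derived measure, compared between populations that need not be alike in size. Where size influences a measure, a difference in size masquerades as a difference in the property of interest. Brain imaging offers a possible example: large fluid-filled ventricles may dilute spinal fluid proteins while making white matter appear damaged on scans, exaggerating the association between the two.

Here, a treatment that added large cells could lower average form factor, suggesting deformation that survives the block on apoptosis. One that removed large cells could suggest a rescue of shape.

Two empirical facts make this pressing. DIAP1 can enlarge these stem cells without any knockdown, and convolution increases with area in every genotype. The laboratory therefore needs four age-matched groups: control, DIAP1, knockdown, and knockdown plus DIAP1. After confirming that DIAP1 reduces stem cell loss, it should judge remaining enlargement against the DIAP1 group.

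It should then plot form factor against area, choose a shared size range, and compare gut medians, consulting aspect ratio to distinguish elongation from convolution. Apoptosis is probably not the main cause if size-matched knockdown cells are similarly deformed with and without DIAP1, and more deformed than cells with DIAP1 alone.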